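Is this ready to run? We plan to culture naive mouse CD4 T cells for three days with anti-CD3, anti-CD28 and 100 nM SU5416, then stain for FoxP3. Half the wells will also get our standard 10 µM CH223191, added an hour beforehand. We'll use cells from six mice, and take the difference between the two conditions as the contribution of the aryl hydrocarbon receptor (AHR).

Your subtraction equates what an inhibitor removes with everything that its target does. Whenever blockade is incomplete, the remainder gets assigned to some other pathway, and a standard dose that silences one ligand can be very incomplete for the next. Here, any SU5416 signalling that survives CH223191 would be counted as AHR-independent, so you would underestimate the receptor's role, perhaps to zero.

I'd add a pilot first. SU5416 is a potent AHR agonist that can largely evade a hundredfold excess of this antagonist in four-hour hepatoma reporter assays. The mechanism is unresolved, other groups' results are mixed, and none of this establishes what pretreated T cells do over three days.

To find out, use Cyp1a1 mRNA as a readout of receptor activity, and choose your sampling time from a time course. Titrate SU5416 with and without 10 µM antagonist, reaching below its EC50, and include 1 nM TCDD to show that blockade works in your cultures. If TCDD is suppressed but SU5416 isn't, replace the subtraction with a comparison of SU5416's effect in T cells from AHR-deficient mice and wild-type littermates.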